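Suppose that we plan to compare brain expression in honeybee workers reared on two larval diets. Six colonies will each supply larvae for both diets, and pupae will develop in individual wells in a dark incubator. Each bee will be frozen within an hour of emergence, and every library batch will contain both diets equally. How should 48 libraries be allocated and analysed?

Batch effects come to mind first, but the balanced batches keep them separate from diet.

The design also relies on age to make animals comparable, which fails when they have had time to mature along different paths. Adult workers caged for eight days become nurse-like or forager-like, and a chance imbalance can pass for a treatment effect unless they are first classified by cuticular hydrocarbons, glands and weights. That divergence, however, takes days of adult life. These bees will have had an hour at most, and none will yet be either nurse or forager.

Allocate the libraries in the usual way, choosing four bees at random per diet from each colony. Fit diet and batch, with colony and rearing plate as random effects.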